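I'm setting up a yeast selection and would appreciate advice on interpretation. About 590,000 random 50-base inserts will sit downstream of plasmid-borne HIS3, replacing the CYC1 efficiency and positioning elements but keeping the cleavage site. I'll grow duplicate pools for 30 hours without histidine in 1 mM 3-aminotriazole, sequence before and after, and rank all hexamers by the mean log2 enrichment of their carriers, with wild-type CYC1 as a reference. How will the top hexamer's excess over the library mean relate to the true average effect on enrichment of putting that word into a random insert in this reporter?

Each insert has 45 hexamer positions, so a typical word occurs in about 1.1% of inserts, or roughly 6,500. Because the surrounding bases are random, comparing carriers with the library approximates a randomised test of adding that word. The standard error is about one eightieth of the spread between inserts. Picking the best of 4,096 could inflate the estimate by at most roughly four standard errors, or 0.05 of that spread, and by much less for a clear winner. That is small beside the effect expected of a functional efficiency element. Including carriers in the library mean shrinks the difference by only about 1%.

Might the six-base window miss a stronger motif of another length? It might, but that would not bias this comparison. Your word completes longer motifs by chance about as often in its carriers as it would if you placed it there yourself.

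The top hexamer's excess should therefore closely match its true average effect, across positions and random backgrounds, in this reporter.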